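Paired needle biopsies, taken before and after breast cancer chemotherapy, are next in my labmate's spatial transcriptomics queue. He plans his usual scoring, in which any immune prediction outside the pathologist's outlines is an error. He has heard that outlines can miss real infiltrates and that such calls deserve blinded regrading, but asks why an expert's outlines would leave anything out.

Manual annotation is often not exhaustive, so unmarked tissue has not necessarily been judged negative. Breast cancer outlines can omit whole infiltrates, and his scoring then penalizes correct detections.

He should retain outlined positives and select unmarked spots predicted above Q3 + 1.5 × IQR, adding equally many random same-slide spots, plus annotated ones. A second pathologist, blind to group, predictions and outlines, grades infiltration 1–3 on 100 × 100 micron H&E crops. At both time points, he should test whether candidates outrank random spots (one-sided Wilcoxon rank-sum) before tallying errors.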